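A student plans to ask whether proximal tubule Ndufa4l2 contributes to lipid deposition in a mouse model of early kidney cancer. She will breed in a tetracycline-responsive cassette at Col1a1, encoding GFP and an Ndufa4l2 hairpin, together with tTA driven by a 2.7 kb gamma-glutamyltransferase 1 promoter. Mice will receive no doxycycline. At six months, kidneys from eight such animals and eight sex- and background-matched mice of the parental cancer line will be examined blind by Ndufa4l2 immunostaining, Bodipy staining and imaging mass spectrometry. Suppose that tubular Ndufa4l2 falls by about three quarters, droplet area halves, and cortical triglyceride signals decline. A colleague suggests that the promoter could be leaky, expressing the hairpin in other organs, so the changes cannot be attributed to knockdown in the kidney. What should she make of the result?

Let's start with what leakiness would have to do. We would need enough hairpin in liver or fat to change systemic lipid supply and halve renal droplets, while the measured 75% knockdown in the tubules themselves contributed little. The cassette is largely silent without tTA, and this promoter strongly favours proximal tubule. Some stray expression is possible, but that explanation is a stretch.

Next, ordinary green Bodipy staining assumes tissue with little competing green fluorescence, and only our knockdown kidneys contain GFP. Diffuse GFP could upset droplet thresholding, although its direct effect is to add signal. More decisively, mass spectrometry doesn't depend on fluorescence, and it also shows less triglyceride.

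Finally, the parental mice lack tTA and a hairpin, so we could be seeing a transgene or off-target effect. That is the main remaining caveat, but it would have to mimic the predicted lipid change, making it less likely than the intended mechanism.

We should therefore read this as good evidence that proximal tubule Ndufa4l2 contributes to lipid deposition in this model. Checking GFP in liver and fat would cheaply address her colleague's point, and an independent hairpin would strengthen the attribution, but leakiness gives her no good reason to discard the conclusion.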